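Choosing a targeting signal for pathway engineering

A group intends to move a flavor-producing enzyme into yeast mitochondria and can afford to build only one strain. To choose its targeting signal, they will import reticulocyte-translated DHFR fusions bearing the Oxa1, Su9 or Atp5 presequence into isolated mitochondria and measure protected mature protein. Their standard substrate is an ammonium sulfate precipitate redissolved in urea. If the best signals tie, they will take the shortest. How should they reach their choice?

The choice needs untreated precursors, because the standard preparation can create a false tie. It lowers import of the Oxa1 and Su9 fusions and raises that of Atp5, making Atp5 look as good as Oxa1.

Add each fusion directly from its lysate, last, to prewarmed mitochondria. Digest with proteinase K, include controls without membrane potential, and compare protected mature protein relative to input at matched times. This ranking applies to DHFR in isolated mitochondria, so delivery of the enzyme will need confirming. Build the strain with the presequence that leads untreated.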